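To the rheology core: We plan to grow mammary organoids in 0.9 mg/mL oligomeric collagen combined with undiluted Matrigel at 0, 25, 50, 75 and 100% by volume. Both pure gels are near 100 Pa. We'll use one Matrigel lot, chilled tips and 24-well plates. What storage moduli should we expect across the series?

Reply: Lot variation is the usual worry with Matrigel, but your single lot removes it. More important is that each ingredient takes up volume at the other's expense. A network generally loses stiffness faster than it loses concentration, so two thinned networks can add up to less than either original.

Your collagen drops to 0.45 mg/mL in the even blend and 0.23 mg/mL in the next, with diluted Matrigel to support it. Labelling those wells 100 Pa would overstate their stiffness.

Expect G′ to hold at about 25% Matrigel, then fall below both pure gels at 50% and 75%, probably because dilution and lost fibril connections outweigh any reinforcement. The evidence is limited, so the dip could shift with your materials. Please send enough for at least three gels of each composition. We'll set each on the rheometer for 30 minutes at 37 °C and compare G′ at 1 Hz and 1% strain.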